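A few minutes in serum-free saline is enough to make immortalized APOE3 astrocytes give calcium peaks as large as those of APOE4 cells, probably because they have lost lipoproteins. An ordinary wash thus erases a genetic difference, unless serum stays in the bath. What I take from this reading is that cells can be changed by a step I would barely bother to record.

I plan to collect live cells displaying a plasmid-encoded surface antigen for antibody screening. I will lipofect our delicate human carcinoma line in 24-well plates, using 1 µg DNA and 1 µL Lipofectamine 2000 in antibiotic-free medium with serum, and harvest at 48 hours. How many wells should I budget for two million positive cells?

My equivalent of the wash is adding the complexes: I think of it as preparation, but the cells respond. The astrocytes cannot tell me how. That is a particular fact about lipofection, which can provoke caspase-dependent apoptosis and kill over half of a sensitive culture in two days. I would be budgeting around an avoidable loss and calling it the line's natural yield. Keeping serum present won't necessarily help here, and I cannot omit the complexes.

So I should block the death before counting wells. The pan-caspase inhibitor Q-VD-OPh can increase both survival and the proportion expressing. I will add 1 µL of 50 mM stock per 500 µL, giving 100 µM, 20 minutes before the complexes, and leave it until harvest. In triplicate pilot wells, alongside 0.2% DMSO controls, I will pool floating and attached cells. Yield is total cells times the viable fraction times the positive fraction among viable cells. Two million divided by that yield gives my minimum number of wells.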